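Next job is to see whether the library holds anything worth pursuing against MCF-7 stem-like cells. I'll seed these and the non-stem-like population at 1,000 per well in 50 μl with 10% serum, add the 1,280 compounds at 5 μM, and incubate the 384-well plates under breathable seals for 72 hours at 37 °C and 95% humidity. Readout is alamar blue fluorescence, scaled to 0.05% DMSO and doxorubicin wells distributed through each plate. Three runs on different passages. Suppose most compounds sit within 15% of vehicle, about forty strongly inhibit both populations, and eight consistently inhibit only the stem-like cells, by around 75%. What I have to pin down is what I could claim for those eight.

Could plate position explain the eight? Outer wells can evaporate faster over 72 hours, and a compound kept in the same well would carry that bias through all three runs. However, 50 μl under a seal at 95% humidity should lose little volume, and the distributed DMSO wells would reveal a strong gradient. The library itself also sets a limit. About a fifth of a 384-well plate is perimeter, so an edge effect severe enough to remove 75% of the signal would depress whole rows and columns, whereas most compounds sit within 15% of vehicle. It would also have to spare the non-stem-like cells under the same conditions. Position is not a credible explanation.

The forty or so compounds that inhibit both populations are general inhibitors, and they show that the non-stem-like cells can register a response.

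I can claim eight reproducible primary hits that selectively reduce the viability signal of MCF-7 stem-like cells by about 75% at 5 μM over 72 hours. They are worth taking into dose-response testing against both populations.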